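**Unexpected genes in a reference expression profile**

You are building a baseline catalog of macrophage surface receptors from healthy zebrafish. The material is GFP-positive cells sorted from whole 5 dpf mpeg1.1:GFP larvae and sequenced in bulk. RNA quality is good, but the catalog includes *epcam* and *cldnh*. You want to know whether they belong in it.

Such libraries pool RNA from every cell type expressing *mpeg1.1*, which even at this stage includes metaphocytes, dendritic-like cells, NK-like cells and neutrophils. These two genes suggest metaphocytes, especially if *prox1a* accompanies them. Stricter autofluorescence gating will not help, because the cells really make GFP.

Sort again, requiring an independent macrophage reporter such as red *mfap4*. This fix needs verification: use qPCR to confirm that markers of all four populations decline relative to total green cells. Alternatively, assign the genes by single-cell sequencing. Meanwhile, attribute the catalog to mpeg1.1-positive cells.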